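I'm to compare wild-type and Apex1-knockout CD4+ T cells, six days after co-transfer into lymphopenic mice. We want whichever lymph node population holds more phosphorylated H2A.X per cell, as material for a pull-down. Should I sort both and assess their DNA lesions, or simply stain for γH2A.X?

This signal is made by the very cells being altered. A perturbation can shift such a signal without shifting what it stands for, as when anti-androgens brighten a viability dye without adding cancer cells, possibly by speeding its conversion. Likewise, healthy dividing T cells stain strongly, and Apex1 knockouts can stain less despite more abasic sites and apoptosis, probably through reduced cutting and cycling. Labs disagree, so anyone inferring damage must check.

But I'm inferring nothing about damage. The phosphorylated histone is the material we want, and a dim cell has less of it, whatever the reason. I'll stain, compare mean intensities within each host, and take the brighter population, which I expect to be the wild type.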